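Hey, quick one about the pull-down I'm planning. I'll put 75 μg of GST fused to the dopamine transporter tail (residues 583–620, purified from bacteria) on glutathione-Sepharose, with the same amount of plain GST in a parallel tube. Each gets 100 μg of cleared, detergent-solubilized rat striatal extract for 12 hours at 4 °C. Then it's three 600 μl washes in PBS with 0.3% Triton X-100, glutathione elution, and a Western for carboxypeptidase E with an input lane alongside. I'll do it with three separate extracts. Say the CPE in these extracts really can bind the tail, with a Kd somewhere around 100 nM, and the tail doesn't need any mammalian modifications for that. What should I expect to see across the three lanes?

I'll start with how much bait there is. The fusion is about 30 kDa, so 75 μg is roughly 2.5 nmol. In an assumed 0.5 ml incubation, that's 5 μM, about fifty times the Kd and far above the CPE in 100 μg of extract. Nearly all binding-competent CPE should be captured, and twelve hours is ample. Even if much of the tail were clipped during bacterial expression, there would be enough left for good capture.

My main question is whether a 100 nM complex survives washing, since individual complexes may last only seconds to minutes. But the bait stays on the beads, at a local concentration of tens of micromolar or more, so released CPE tends to rebind. Even if each 600 μl wash reached equilibrium, the bait would average about 4 μM and only a few percent of the CPE would be lost each time. Losing most of it would take roughly a tenth as much functional bait or less, which is unlikely with a reasonably intact preparation.

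I also wonder about CPE sticking nonspecifically, since it can aggregate and associate with membranes. Its aggregation is favoured by acidic, calcium-rich conditions, though, so a cleared extract and neutral Triton washes should keep that background low, and the GST lane will show it.

I'd expect a CPE band at roughly 50–55 kDa in the input, a clear band at the same position in the GST–tail eluate, and little or nothing with GST alone, in all three extracts. If the input represents 5–10% of the extract and you load most of the eluate, the pull-down band could well be several times stronger, depending on how much CPE is competent to bind. Both eluates should show heavy bait bands on Ponceau, around 26 and 30 kDa, well below CPE.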